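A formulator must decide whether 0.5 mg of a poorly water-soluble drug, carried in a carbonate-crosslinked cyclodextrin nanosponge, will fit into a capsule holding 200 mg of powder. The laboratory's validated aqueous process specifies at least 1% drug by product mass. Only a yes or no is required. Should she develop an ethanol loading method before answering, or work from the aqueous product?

An insoluble host filled from a poor solvent often ends up well below capacity, probably because only dissolved guest can enter. For nanosponges, soaking in ethanolic drug and filtering can give about ten times the loading of a freeze-dried aqueous supernatant. Her product may well be underfilled.

Underfilling could mislead her only if it made the dose too bulky. At the specified minimum, 0.5 mg of drug needs 50 mg of powder, a quarter of the allowance. Higher loading would merely shrink an amount that already fits. She should answer yes, use the aqueous product, and make up the fill with diluent.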